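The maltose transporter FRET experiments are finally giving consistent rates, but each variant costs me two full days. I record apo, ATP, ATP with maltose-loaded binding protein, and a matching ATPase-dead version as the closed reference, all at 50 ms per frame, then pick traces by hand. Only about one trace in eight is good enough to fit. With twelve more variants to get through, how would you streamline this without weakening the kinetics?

I'd automate trace selection first, then trim the controls. Keep 50 ms frames so the new rates remain comparable with your existing ones.

Use SPARTAN or DeepFRET to filter on single-step bleaching, stable total intensity, signal-to-noise and a minimum length, starting around 100 frames. Avoid selecting on transition count, which favors fast molecules. Confirm that the pipeline reproduces your rates on two existing datasets, then freeze the settings and batch-fit with one hidden Markov model.

Spend most of your recording time on ATP with and without loaded binding protein. Apo needs only a few movies for a histogram, unless its dynamics matter. If the variants share labeling sites, one ATPase-dead reference, recorded briefly each session, should do. Keep matched versions for new dye positions or variants whose FRET levels shift.

One usable trace in eight isn't unusual, but tally why the others fail. Mostly donor-only traces call for better labeling, early bleaching for fresh oxygen scavenger with 2 mM Trolox or less power, and overlapping spots for lower density.

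Label in parallel and use multichannel slides to run two or three variants a day, with a fresh field for each movie. Protect the replicates: aim for several hundred transitions per kinetic condition across at least two independent preparations, and bootstrap errors by molecule.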